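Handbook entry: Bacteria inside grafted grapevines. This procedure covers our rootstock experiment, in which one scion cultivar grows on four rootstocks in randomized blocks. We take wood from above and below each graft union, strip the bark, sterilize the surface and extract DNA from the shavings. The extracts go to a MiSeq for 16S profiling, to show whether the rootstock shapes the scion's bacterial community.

1. Sequence a pilot with 799F/1193R (V5–V7), excising the bacterial band. Universal primers mostly return vine organelles, whereas this pair disfavors chloroplasts and gives a longer, removable mitochondrial product.
2. Calculate f, bacterial reads divided by total reads. This is the deciding step. Labs get mixed results, from almost no host to over 90%, and gels cannot distinguish chloroplast from bacterial products. If host reads are scarce, skip to step 6.
3. Otherwise, design blocking oligos matching the offending organelles' rRNA genes exactly and bacteria poorly. They need melting temperatures above the primers' to bind first, and 3′ C3 spacers to prevent extension.
4. Add them to the first PCR, initially at five- to tenfold primer concentration, and tune alongside annealing temperature. Bead-clean, size-select and index.
5. Sequence about three extracts with and without blockers, plus a blank. Recalculate f and look for lost taxa, because gains vary and modest bias is possible.
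6. Budget D/f filtered reads per sample, using the rarefaction plateau depth D and your lowest f. Keep one protocol, because primers strongly affect composition.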